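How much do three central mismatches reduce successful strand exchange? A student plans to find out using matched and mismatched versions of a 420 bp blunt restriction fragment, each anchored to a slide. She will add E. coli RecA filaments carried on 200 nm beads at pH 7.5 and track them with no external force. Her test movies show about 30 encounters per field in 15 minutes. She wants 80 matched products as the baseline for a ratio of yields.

**1. Both short, anchored targets are blunt. Why does that threaten the ratio?**

Under force-free conditions at pH 7.5, even the matched target will almost never exchange, although it could react in bulk. She would be dividing one background count by another and might conclude that mismatches do not matter. Single-stranded ends should lift matched tethering to roughly 10–20% of encounters, leaving room to see a decrease.

**2. What should she build instead?**

Each target needs a 5′-anchored long strand and a centered outgoing strand that leaves 35–40 nucleotides uncovered at either end. The long strand should complement the invader everywhere except at the intended mismatches.

She should amplify the long, outgoing and invading strands separately, using nested primers for the outgoing one. A 5′-phosphorylated primer marks each unwanted strand for lambda exonuclease digestion. She then gel-purifies the strands, anneals each target, and purifies again to remove bare anchors that could trap beads. The invader, with its bead at the 5′ end, is preincubated with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.

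**3. How does she obtain and interpret the ratio?**

For each target, she divides wash-resistant tethers by encounters exceeding 200 ms, then multiplies by the fraction moving like a full-duplex standard. She divides the mismatched yield by the matched yield. The baseline requires about 80 / (30 × 0.15 × 0.65), or 28 fields, though these provisional factors need checking in a pilot.

No-RecA, ADP and heterologous controls should stay around 1–3%. Release of beads placed on the outgoing strand should confirm displacement separately for each target.

Her answer applies to exchange that may start by annealing at a tail. To study initiation in intact duplex, she should retain blunt targets, work at pH 6.5, and roughly triple the encounters.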